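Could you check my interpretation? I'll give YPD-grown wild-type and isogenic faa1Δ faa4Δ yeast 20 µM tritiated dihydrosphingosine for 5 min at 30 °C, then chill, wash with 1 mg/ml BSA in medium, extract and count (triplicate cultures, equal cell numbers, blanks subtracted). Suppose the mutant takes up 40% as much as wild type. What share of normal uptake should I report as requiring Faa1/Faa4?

Report that about 60% of normal uptake requires Faa1/Faa4 under these conditions, meaning 20 µM dihydrosphingosine for 5 minutes at 30 °C. The calculation is 100% minus the 40% that remains in the mutant. Give it with an uncertainty that includes the variation among both sets of triplicate cultures.

The one thing I would weigh is whether label merely stuck to the cell surface could distort the ratio, since dihydrosphingosine is lipophilic. A background shared by both strains would make 60% an underestimate. However, your BSA wash strips accessible lipid and you have subtracted blanks, so the remainder should be small. Even a leftover background equal to 5% of the wild-type signal would only move the answer to about 63%.

The strains are isogenic, the cell numbers match, and the short incubation makes growth differences during the assay negligible. Your word "requiring" is also the right one, because it describes what is lost without the two proteins, whatever their mechanism. The other 40% is Faa1/Faa4-independent uptake.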